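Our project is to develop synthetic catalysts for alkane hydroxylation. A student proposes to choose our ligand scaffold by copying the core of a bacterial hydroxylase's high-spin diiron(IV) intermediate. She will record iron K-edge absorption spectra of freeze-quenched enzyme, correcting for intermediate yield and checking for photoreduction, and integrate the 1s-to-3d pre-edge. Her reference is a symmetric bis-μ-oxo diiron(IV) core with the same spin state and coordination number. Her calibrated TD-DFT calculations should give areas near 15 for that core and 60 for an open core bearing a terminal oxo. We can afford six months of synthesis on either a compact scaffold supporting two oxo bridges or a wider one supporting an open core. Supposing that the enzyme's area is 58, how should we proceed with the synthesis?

An area of 58 looks like a clear vote for the open core, but let's ask what produces that intensity. The 1s-to-3d transition is weak until loss of inversion symmetry mixes iron 4p character into the 3d orbitals. A terminal oxo does this well because it supplies one very short, covalent bond. So the measurement reports how lopsided each iron site is, and it identifies an open core only if closed cores cannot be similarly lopsided.

Could the number simply be wrong? She is correcting for yield and checking photoreduction, so neither is a good explanation for a fourfold excess. Spin state and coordination number are matched, and calibrated calculations should not miss by that much for the structures she actually supplied.

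What remains is her choice of a symmetric reference. Two oxo bridges need not be shared equally. Each iron can hold one by a short bond and the other by a long bond, giving both sites considerable terminal-oxo character while the ring stays closed. Such alternation is chemically reasonable for high-spin iron(IV), and a protein with unequal ligands and hydrogen bonds has no obligation to keep the bridges equivalent. Both irons would gain intensity, whereas a single terminal oxo mainly boosts one.

I can't tell you that this distortion reaches 58 at a reasonable energy. I am confident that the result would count against her symmetric model, but there is a substantial risk that it says little about whether the second bridge exists. Unfortunately, that bridge and the resulting iron separation are exactly what decide the scaffold.

She can test this with the method she already has. Have her shift the bridges progressively off centre in the closed core, relax the remaining structure, and calculate energies and areas. If accessible closed structures stay far below 58, build the wide scaffold. If they approach it, the pre-edge cannot choose, and the choice should rest on the iron separation from EXAFS. Hold the six months of synthesis for the week or two that this calculation needs.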